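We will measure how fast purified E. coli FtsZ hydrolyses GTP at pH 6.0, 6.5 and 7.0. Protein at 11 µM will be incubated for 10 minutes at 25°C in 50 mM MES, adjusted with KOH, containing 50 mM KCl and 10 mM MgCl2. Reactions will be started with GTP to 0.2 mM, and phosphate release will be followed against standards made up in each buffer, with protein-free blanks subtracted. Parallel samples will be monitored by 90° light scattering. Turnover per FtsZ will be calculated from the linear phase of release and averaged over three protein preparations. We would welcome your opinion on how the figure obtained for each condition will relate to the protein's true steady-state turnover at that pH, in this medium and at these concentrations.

FtsZ hydrolyses GTP between assembled subunits, so linear phosphate release while scattering holds steady reports steady-state turnover. Hydrolysis also releases protons, which could in principle blur the pH comparison. However, consuming all the GTP would yield at most about 0.2 mM acid against 50 mM MES. Even at pH 7.0, where MES buffers least well, that means a fall of roughly 0.02 units, and adding so little GTP is similarly negligible.

Each figure should therefore match the true steady-state turnover per total FtsZ at its stated pH, within experimental error. Matched standards and blanks cover assay response and background phosphate, and fitting the linear phase avoids the later slowing as GTP runs down.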